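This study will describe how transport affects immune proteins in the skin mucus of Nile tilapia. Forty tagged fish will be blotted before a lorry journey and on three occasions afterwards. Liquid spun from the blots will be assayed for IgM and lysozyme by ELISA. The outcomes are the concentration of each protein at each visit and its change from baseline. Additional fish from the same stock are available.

Rationale. The absorbent will be selected separately for each outcome. A uniform material is insufficient, because it may release one protein and retain another. Proportional losses would preserve fold changes but shrink concentrations and could put low values beneath detection. In salmon, cotton tends to deplete both specific IgM and complement C5, whereas gauze favours C5 and medical wipes favour IgM. Support for this is limited, and it will not be assumed for tilapia.

Recovery measurement. Mucus scraped from twenty additional fish will be divided, fish by fish, into 300 µL aliquots. One will go to each candidate material, present in comparable amounts in 0.45 µm centrifugal filters. A further aliquot will pass through a filter without absorbent. Following centrifugation (13,000 × g, ten minutes, 4°C), both proteins will be assayed, with matched aliquots on the same plate.

Selection rule. Optical densities will be converted through a standard or reference dilution curve. We will compute recovery as 100 × absorbent concentration / control concentration and plot it against the control concentration. Each protein will be assigned the material whose recovery is high and stable over that range. A nonsignificant difference from the control will not count as proof of complete recovery. The outcomes will share a material only if it qualifies for both.

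Collection. After adequate yield and lack of skin damage are confirmed, separate 2.5 × 7 cm pieces will be placed on untouched skin until wet, for approximately fifteen seconds. Each material will have a fixed body site. Pieces will be held on ice in separate filter tubes and spun within two hours. Filtrates will be labelled by analyte and kept at −80°C without pooling.

Quality control. IgM, first diluted 1:2, must exceed the negative control by three standard deviations, failing which an amplified ELISA will be considered. Serum values will not replace mucus values. Any change of product will trigger a new recovery measurement.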